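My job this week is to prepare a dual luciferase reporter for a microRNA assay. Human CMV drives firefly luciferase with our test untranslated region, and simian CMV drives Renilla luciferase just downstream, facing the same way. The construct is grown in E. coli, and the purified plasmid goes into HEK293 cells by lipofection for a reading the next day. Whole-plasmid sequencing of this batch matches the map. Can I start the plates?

These promoters would worry me in an adenoviral vector, where they can recombine during virus growth despite only about 61% identity and delete the gene between them. There I would swap one for EF1α. My construct, however, goes straight from bacteria into a transient transfection, with no virus to passage. Even duplicate CMV promoters can propagate stably in plasmids, and the batch I sequenced is the material I will use. I will keep the design, transfect with the usual controls, and normalise firefly to Renilla.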